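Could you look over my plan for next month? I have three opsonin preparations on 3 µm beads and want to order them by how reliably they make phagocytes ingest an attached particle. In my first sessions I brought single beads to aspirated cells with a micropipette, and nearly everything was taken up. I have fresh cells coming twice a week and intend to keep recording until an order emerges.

More recordings may never separate them, because pipette delivery can make a weak opsonin look strong. Save that rig for mechanics.

Instead, shake cells with beads bearing an Atto647 oligonucleotide and matched, nonsaturating coatings. Chill, split, and darken external beads in one half with the complementary quencher strand. By flow cytometry, obtain background-subtracted mean fluorescence across all phagocytes with quencher (Q) and without (U), plus the corresponding ratio r for free beads. Order your preparations, donor by donor, by (Q/U − r)/(1 − r), the estimated fraction of associated beads that got inside.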